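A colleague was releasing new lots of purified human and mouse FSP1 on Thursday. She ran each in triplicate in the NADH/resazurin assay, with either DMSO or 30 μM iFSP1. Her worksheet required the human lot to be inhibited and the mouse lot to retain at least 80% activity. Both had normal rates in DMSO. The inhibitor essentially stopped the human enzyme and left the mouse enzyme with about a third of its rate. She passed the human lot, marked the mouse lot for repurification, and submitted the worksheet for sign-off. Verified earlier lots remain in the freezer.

Keep the mouse lot and retest it near 2 μM iFSP1, against limits derived from the verified lots. Retaining a third of its rate at 30 μM is just what authentic mouse FSP1 is expected to do.

The worksheet assumes that the compound's behavior in cells applies to isolated protein. It is human-specific in cells, but in this assay its IC50 is only about 40 times higher for mouse, at roughly 13 μM versus 0.33 μM. With a slope of 1, the predicted mouse fraction is 1/(1 + 30/13), or 0.30. Repurifying would most likely produce another lot that fails in the same way.

The following work is needed before sign-off.

1. Thaw both verified lots and titrate them over about 0.01–100 μM, solubility permitting. Match the release assay exactly, especially its substrate concentrations.
2. Convert the blank-subtracted rates to fractions of the DMSO rate. Obtain each IC50 and Hill slope h by fitting 1/[1 + ([I]/IC50)^h].
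3. Calculate √(IC50 human × IC50 mouse), and use this as the deciding dose if it differs from 2 μM. Mouse protein should retain about six-sevenths of its activity there, and human protein about one-seventh.
4. Establish a range for each species from independent plates containing both references, and check that there is a gap between the ranges.
5. Assay the new lots beside the references. Release those within the correct range, and investigate any others by complete titration or intact mass.

If the worksheet must keep its 30 μM condition, change the criteria to 15–50% remaining for mouse and at most 10% for human. Both new lots fit these, although that is only weak support for their identity.

Those provisional criteria are unvalidated, and the IC50 estimates reflect one laboratory's work, so our reference curves should overrule them. Nothing here makes iFSP1 suitable for experiments in mouse cells or animals.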